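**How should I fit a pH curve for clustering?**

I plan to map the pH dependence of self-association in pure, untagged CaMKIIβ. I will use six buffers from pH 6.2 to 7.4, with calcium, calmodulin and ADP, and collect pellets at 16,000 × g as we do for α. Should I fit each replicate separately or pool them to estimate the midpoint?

**Best answer**

People often suspect tags of driving association, but your protein has none.

I would look instead at the collection step, inherited from a different protein. An input sufficient for one system can leave a less responsive one at baseline throughout an experiment. Modest pressure gradients, for instance, calm short lymph vessels but rarely long ones, probably because too little shear develops. Your spin is that gradient, so you risk fitting noise and declaring β indifferent to pH.

Induced β clusters mostly remain in a 16,000 × g supernatant, probably because they are smaller or less dense than α's. Clear the stock first (100,000 × g, 45 minutes, 4 °C), then collect clusters at 100,000 × g for 30 minutes at 4 °C, with non-induced controls. Once pH 6.4 gives a clear increase, fit each independent series and summarise the midpoints.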